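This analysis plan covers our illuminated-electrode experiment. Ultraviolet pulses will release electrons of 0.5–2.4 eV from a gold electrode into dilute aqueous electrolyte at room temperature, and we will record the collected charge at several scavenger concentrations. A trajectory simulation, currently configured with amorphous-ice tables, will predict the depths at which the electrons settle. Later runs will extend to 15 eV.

Use liquid-derived elastic mean free paths with their matching angular distributions for every run. We will calculate σ_el = 1/(nλ_el), taking n = 33.4 nm⁻³, and sample angles from (dσ/dΩ)sin θ. Ice momentum-transfer values, although legitimately isotropic, deflect too little and would exaggerate depths throughout this range. We will not rescale them, because matching one energy leaves others wrong.

Since findings differ across groups, acceptance requires agreement with both independent photoinjection distances below 2.5 eV and the radiolysis separation of roughly 7–8 nm (root-mean-square) at 8–14 eV.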